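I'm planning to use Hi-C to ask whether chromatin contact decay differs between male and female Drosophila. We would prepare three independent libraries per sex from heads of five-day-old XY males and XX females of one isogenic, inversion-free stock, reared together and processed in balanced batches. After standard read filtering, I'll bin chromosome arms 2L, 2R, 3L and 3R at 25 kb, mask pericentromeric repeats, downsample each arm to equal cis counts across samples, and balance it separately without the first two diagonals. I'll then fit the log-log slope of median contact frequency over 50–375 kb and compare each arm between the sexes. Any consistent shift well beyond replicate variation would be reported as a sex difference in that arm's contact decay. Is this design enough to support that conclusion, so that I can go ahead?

The most obvious difference between your samples is that males have one X and females have two. That changes coverage, and because fly homologs pair in somatic cells, it also changes how many contacts between homologs get counted as cis. Dosage compensation adds a further difference on the male X. These would complicate an X comparison, but you are fitting only autosomal arms, which have two copies in both sexes.

The X could still affect the autosomal numbers indirectly, by changing their share of the reads or influencing a genome-wide normalization. Downsampling each arm to equal cis counts and balancing it separately closes both routes. Repetitive reads from the Y should be largely dealt with by filtering and the pericentromeric mask, while the isogenic, inversion-free stock makes structural differences an unlikely source of a shift. If the Y actually alters autosomal folding by drawing away heterochromatin proteins, that is part of the sex difference you are looking for.

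I also considered library quality, since ligation artifacts can tilt a decay curve. Dropping the first two diagonals removes the distances most affected by unligated and self-ligated fragments, and stopping at 375 kb keeps you where true contacts should comfortably exceed random ligation. The window gives you fourteen distances, each with a median drawn from hundreds of bin pairs, which is adequate for a slope. Shared rearing and balanced batches keep handling from tracking sex, and three independent libraries per sex show how much variation remains. A very subtle effect could escape you, but you are only proposing to report shifts well beyond that variation.

Heads contain a mixture of cell types, so the slope describes the tissue as a whole. That is compatible with your claim, which is about contact decay in male and female heads and does not assign it to a particular cell type or mechanism.

I am confident that a consistent shift of the size you describe would support a sex difference in that arm's contact decay over 50 to 375 kb in these heads. Go ahead as planned.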